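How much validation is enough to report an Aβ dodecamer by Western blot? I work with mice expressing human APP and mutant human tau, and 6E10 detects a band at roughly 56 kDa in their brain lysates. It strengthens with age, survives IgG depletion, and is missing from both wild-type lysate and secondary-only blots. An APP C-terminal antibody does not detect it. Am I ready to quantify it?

The human tau transgene is the detail that matters, because a band arising from tau could pass every check you list. Tau accumulates with age, is neither IgG nor an APP fragment, and is absent in its human form from wild-type mice.

Lysate from mutant human tau mice lacking human APP can give a 6E10 band near 55 kDa, too close to distinguish from yours. Cross-reaction with tau is only a proposed explanation, based on one line, so test your own material.

Run a tau-only transgenic beside your samples, matching age, region, extraction and ideally tau isoform and mutation. Include APP-only, wild-type and synthetic Aβ lanes. Probe duplicates with secondary alone and for total human tau. A blank tau-only lane reassures only if it contains at least as much tau as your samples.

If that lane shows the band, leave yours out of Aβ totals, since the entire signal could be something else. Do not subtract, because tau expression differs between lines. Then compare tau immunodepletion with mock depletion, and try recovery with Aβ end-specific antibodies.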